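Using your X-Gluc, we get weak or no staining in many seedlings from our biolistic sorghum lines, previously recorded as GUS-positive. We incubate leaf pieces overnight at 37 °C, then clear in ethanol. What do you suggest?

The likeliest cause is poor substrate penetration through sorghum's waxy leaves, followed by segregation or silencing. We suggest restaining young leaf and root tips from the same seedlings, alongside a reliable positive and wild type.

1. Improve penetration first, especially if only roots or cut edges turn blue. Cut 1 to 2 mm strips, treat with ice-cold 90% acetone for 20 minutes, rinse in buffer, and vacuum infiltrate with stain three times for five minutes. Incubate and clear as before.

2. Test unstained seedlings by PCR for gusA. Negatives are probably null segregants, expected in a quarter of the progeny of a selfed single-locus hemizygote, so select homozygous families.

3. Suspect silencing if PCR-positive seedlings stay white in both tissues. It is common in biolistic lines, even after a positive generation, and the practical fix is to propagate families that still stain strongly.

4. Replace the solution if the positive control is weak. Use 1 to 2 mM X-Gluc, freshly dissolved in DMF, in 100 mM sodium phosphate at pH 7.0, with 10 mM EDTA, 0.1% Triton X-100 and 0.5 mM each of potassium ferricyanide and ferrocyanide. Store the powder dry and dark at −20 °C.

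A fluorometric MUG assay on extracts will settle doubtful cases because it bypasses penetration. If fresh stain fails on your positive control, please send us the lot number.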